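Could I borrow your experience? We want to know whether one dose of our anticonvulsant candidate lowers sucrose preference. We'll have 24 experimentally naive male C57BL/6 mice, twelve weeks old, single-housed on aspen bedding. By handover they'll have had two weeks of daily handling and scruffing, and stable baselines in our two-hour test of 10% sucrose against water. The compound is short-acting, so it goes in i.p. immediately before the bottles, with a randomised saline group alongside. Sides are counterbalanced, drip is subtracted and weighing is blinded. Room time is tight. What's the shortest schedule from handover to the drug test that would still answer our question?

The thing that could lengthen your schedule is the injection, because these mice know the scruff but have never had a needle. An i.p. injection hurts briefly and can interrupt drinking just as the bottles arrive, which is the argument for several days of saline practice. Can I assume a pause is all it does? Your stable baselines describe uninjected mice, and because they drink so little water, even a small extra amount would pull preference down. I couldn't predict the response from principles, but it has been observed experimentally that unfamiliar injections, saline included, tend to increase water drinking while leaving sucrose intake intact. That risks imitating lost reward or burying a drug effect in both groups' noise. On limited evidence, it persists with alternate-day injections and fades with daily ones.

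I would inject saline just before the bottles on consecutive days, tracking water separately, and give the compound once water has stayed in its uninjected range for about three sessions. Allow up to two weeks, and use the final saline sessions as your baseline.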